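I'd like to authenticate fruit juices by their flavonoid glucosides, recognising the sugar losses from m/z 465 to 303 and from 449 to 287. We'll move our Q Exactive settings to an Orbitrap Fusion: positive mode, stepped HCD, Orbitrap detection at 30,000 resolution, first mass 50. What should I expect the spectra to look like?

You are carrying a scan window between instruments, with the informative peaks far from its start. Two machines can accept the same range without being equally sensitive across it.

Both aglycone ions lie at around six times your first mass. You may therefore see clear small ring fragments but unexpectedly faint peaks at 287 and 303. That resembles excessive fragmentation, and could make genuine juice appear to lack its markers.

Although 50 works on a Q Exactive, a Fusion can under-detect fragments above roughly fivefold the first mass, probably through transmission losses. Experience elsewhere is mixed, so acquire a glucoside standard from 50, 85 and 100, changing nothing else. If the effect is present, absolute aglycone intensity should rise. In that case use about 85, which reaches roughly 425, and record any smaller fragments you need in a separate scan.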